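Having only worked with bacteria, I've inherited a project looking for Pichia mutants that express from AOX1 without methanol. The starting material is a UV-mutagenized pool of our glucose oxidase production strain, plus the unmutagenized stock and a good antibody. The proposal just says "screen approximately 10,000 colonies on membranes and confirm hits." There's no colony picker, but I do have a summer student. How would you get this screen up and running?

I'd screen by colony immunoblot on spread plates, so you only pick hits, but first check that the parent stays pale. On buffered complex agar, a strong secretor may stain fully without methanol, probably because slight derepression saturates the stain. That would hide your mutants. A repressing carbon source may prevent it, so use 1% glycerol unless the project needs expression on glucose, whose repression is harder to escape.

Spend the first week piloting with the parent on methanol as your positive, untransformed host as your negative, and the parent on glycerol as the baseline hits must beat. Incubate methanol plates separately to exclude vapour. If the baseline is dark, try shorter growth on the membrane or glucose plates. Once you have contrast, titre the pool, then spread about 300 colonies on each of 35 buffered plates at pH 6, in batches of ten or so. Pichia needs two to three days at 30 °C.

While colonies are small, replicate onto fresh plates, overlay with nitrocellulose, mark the orientation and grow overnight, or as piloted. Keep the masters. Wash off all cells, block, and probe like a Western, with controls in every batch. Score early, since even the parent derepresses once carbon runs out.

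Also pilot an activity overlay of soft agarose containing glucose, horseradish peroxidase and ABTS. Secreting colonies develop green halos, and if it's sensitive enough, it will save your student most of the blotting.

Restreak hits twice, freeze them, and compare activity per OD with the parent in methanol-free liquid cultures. Native AOX1 transcript levels will help distinguish regulatory mutants from changes at the cassette. If nothing appears, screen more colonies or try nonrepressing sorbitol, rechecking the parent's background first.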